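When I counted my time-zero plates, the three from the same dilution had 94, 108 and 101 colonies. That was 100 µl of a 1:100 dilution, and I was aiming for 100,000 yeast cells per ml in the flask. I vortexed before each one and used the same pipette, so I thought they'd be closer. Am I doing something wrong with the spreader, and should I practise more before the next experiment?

You aren't doing anything wrong, and those are very good replicates. Your mean is 101 colonies from 0.1 ml, which is 1,010 per ml in the dilution. Multiplying by 100 gives 101,000 CFU per ml in the flask, almost exactly what you were aiming for.

Even with perfect mixing and pipetting, each 100 µl sample picks up a slightly different number of cells by chance. This is Poisson variation, and its standard deviation is the square root of the average count. At 100 colonies, that is 10, so about 95% of plates should fall between 80 and 120. Your standard deviation is 7, comfortably within what chance alone produces. More practice with the spreader won't bring the counts any closer.

You can use the same rule to check future plates: most should lie within two square roots of the mean. Low counts will look proportionally noisier, so anything from 15 to 35 is ordinary around a mean of 25. That is one reason to count plates with roughly 30 to 300 colonies. I'd only look at technique if you repeatedly got sets like 55, 100 and 160, or saw colonies piled together in streaks or around the rim.

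For the next experiment, prepare the inoculum and plate it just as you did here. At later time points, when you can't predict the count, plate three neighbouring tenfold dilutions so that one lands in the countable range. Record this time zero as 1.0 × 10⁵ CFU per ml, or 5.0 on a log scale, and carry on.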